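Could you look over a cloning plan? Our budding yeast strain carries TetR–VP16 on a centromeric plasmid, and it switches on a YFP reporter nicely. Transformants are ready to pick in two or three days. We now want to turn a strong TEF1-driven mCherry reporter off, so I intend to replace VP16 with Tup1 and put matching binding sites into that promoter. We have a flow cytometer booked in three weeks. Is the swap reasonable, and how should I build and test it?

Yes, go ahead with the swap. Converting an activator causes trouble when its DNA-binding domain recognises a short site. Zif268 reads nine bases, which occur by chance roughly 90 times in the yeast genome, and attaching a corepressor can stall growth, probably by silencing essential genes. Your activator is built on TetR, whose operator spans 19 bases and is not expected to occur by chance. TetR–Tup1 allows normal colony growth, so you have no reason to change the binding domain.

1. Assemble TetR, a linker containing an SV40 nuclear localisation signal, and Tup1, in that order. Cyc8 or Mig1 residues 123–504 would also work well, but the Sin3 C-terminus represses much less strongly.
2. Express the fusion from the HAC1 promoter on your centromeric plasmid. This moderate level is enough to silence a strong target.
3. Insert four tet operators into the TEF1 promoter driving mCherry. You should not need a promoter library.
4. Make a control strain with that modified reporter and an empty vector. The insertions can change expression by themselves, so this strain is your baseline.
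5. Transform the background you will actually measure, without the activator plasmid, since tolerance of a fusion can depend on genotype. Expect colonies in the usual two or three days.
6. Run both strains and a nonfluorescent control through the cytometer. Subtract autofluorescence, then divide the baseline signal by the repressed signal. Repression on the order of 100-fold is a reasonable expectation.
7. Inspect the single-cell distributions. Most cells should be dark, although up to about a tenth may be brighter, possibly because they have lost the plasmid.
8. Grow a parallel culture with 50 µM tetracycline and confirm that fluorescence returns throughout the population.

If the cloning goes smoothly, you can keep your booking.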